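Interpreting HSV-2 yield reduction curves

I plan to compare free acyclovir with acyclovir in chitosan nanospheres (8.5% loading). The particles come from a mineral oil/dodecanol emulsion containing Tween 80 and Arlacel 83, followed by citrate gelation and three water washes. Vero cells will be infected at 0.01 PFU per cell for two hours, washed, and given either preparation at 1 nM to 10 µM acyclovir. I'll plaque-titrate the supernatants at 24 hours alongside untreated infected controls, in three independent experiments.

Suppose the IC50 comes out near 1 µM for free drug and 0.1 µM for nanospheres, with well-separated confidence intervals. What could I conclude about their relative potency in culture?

Plaque titration measures infectious virus in the supernatant, so yield would also fall if the carrier damaged the cells or inactivated virions. Chitosan and residual surfactant or dodecanol can do such things at sufficient concentrations, making the dose decisive.

Acyclovir has a molecular weight of about 225, so 0.1 µM is about 23 ng/mL. At 8.5% loading, that corresponds to only about 0.26 µg/mL of particles. Chitosan toxicity generally requires roughly tens to hundreds of micrograms per millilitre or more, and residues after three washes would be only a fraction of the particle mass. The top dose, about 26 µg/mL, might have some carrier effect, but toxicity is very unlikely to halve yield at a hundredth of that.

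Direct interference with virus is similarly unlikely at so low a concentration. Treatment starts after the initial infection, and dilution for titration further reduces carried-over particles and drug. If encapsulation offered no advantage, the nanosphere curve should overlap the free-drug curve, or lie to its right if release were incomplete. An error in loading could shift it, but a tenfold shift would require particles that were actually 85% drug.

The result would therefore support roughly tenfold greater potency of nanosphere acyclovir, per unit of drug, against HSV-2 in Vero cells at 24 hours. Blank particles and a viability assay would be useful confirmation but are unlikely to overturn that reading. Improved cellular delivery is a plausible explanation, although these curves establish neither the mechanism nor an advantage in vivo.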